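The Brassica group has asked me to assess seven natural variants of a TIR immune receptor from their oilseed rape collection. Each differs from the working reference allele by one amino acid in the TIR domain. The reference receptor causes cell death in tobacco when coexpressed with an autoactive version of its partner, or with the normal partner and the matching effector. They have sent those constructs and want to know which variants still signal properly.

I could simply swap each variant into their mixtures, but an abundant receptor pair may produce full necrosis even with a faulty TIR domain. I want to see each domain work unaided as well.

My first job is therefore to find a reference TIR fragment that reliably kills tobacco tissue alone. I'll try several boundaries. If none is autoactive, this test is unavailable, and I'll have to say that full-length positives remain provisional.

Given a working fragment, I'll make all seven variants in it with a GFP tag. Each goes in alone, sharing a leaf with the reference fragment and GFP, for about three days. In parallel, I'll run the whole receptors in both of their mixtures and take early samples for westerns.

Wherever protein levels are normal, a repeatable drop in necrosis in either construct earns the label "impaired." A successful full-length test won't cancel a failed fragment.

This reasoning rests on limited experience with Arabidopsis RPS4. I should include a known harmless variant if possible and have disagreements checked genetically in rape.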